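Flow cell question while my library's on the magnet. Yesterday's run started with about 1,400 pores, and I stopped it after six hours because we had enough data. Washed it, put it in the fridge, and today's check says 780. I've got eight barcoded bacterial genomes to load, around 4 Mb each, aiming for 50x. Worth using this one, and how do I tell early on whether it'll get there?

Yes, use it. Eight 4 Mb genomes at 50x need 1.6 Gb, or about 2.5 Gb allowing for filtering and uneven barcodes. With a decent library, 780 pores should manage that comfortably, probably overnight or within a day.

Let the flow cell warm to room temperature, draw back any air at the priming port, and prime as usual. Set a long run, such as 72 hours, so you can stop when ready, and keep any spare library in the fridge.

In the first half hour, look for most available pores to be sequencing, ideally 70% or more. At one to two hours, check passed bases. About 150 Mb per hour or better puts you on course for a day or less, even as output slows. Around 50 Mb per hour is marginal. If many pores are open but idle, add more library. If they are becoming unavailable, a nuclease wash and reload should help, and if they vanish outright, move to a new flow cell.

Barcode proportions settle early, so judge by the weakest, which needs 200 Mb. At 5% of the output, for example, it would need a 4 Gb run, and topping up that sample may be quicker. If yesterday's run used any of the same barcodes, watch for a little carryover in the assemblies.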